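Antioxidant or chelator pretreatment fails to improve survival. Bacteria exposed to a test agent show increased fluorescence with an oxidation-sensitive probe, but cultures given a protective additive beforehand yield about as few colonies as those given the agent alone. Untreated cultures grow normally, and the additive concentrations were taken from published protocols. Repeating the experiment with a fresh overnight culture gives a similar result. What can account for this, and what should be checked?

The likeliest explanation is that the oxidation accompanies killing without causing it. Damaged cells often become brighter through increased dye uptake or secondary oxidation, so a higher signal and no rescue are quite compatible. First, though, establish that the additive lowers the signal in cells exposed to your agent. Until then, the lack of rescue is inconclusive.

The quickest test is to run untreated cells, the agent and hydrogen peroxide (try 1 to 5 mM for 15 to 30 minutes for E. coli), each with and without additive, measuring fluorescence and colonies from the same tubes.

- If the additive protects against peroxide and returns the agent's signal to baseline without improving survival, the oxidation you measure is probably dispensable. Look for another mechanism, starting with membrane damage by propidium iodide uptake.
- If it fails against peroxide too, the published dose may not suit your strain or medium. Make it fresh, titrate it and keep it present throughout exposure. Typical ranges are 50 to 150 mM thiourea or 0.1 to 1 mM bipyridyl.
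- If it protects against peroxide but leaves the agent's signal unchanged, suspect a probe artefact or an oxidant it doesn't intercept. Check treated cells without dye, and agent plus dye without cells.
- If the additive alone reduces counts, toxicity may be cancelling protection. Lower the dose, and check the pH if you use N-acetylcysteine or ascorbate.
- If the signal rises with the additive, suspect an interaction. Bipyridyl that is harmless alone can increase both signal and killing with a membrane-active agent, so harm could mask protection. It protects against other such agents, so check yours at 0, 250 and 500 µM.

An overwhelming dose of agent can also hide rescue, so aim for a 1 to 3 log kill and sample several times. Wash or neutralise before plating to prevent carryover, and try recovery agar containing catalase or 0.1% pyruvate, since oxidative death can continue on the plate.

Cross-check by comparing killing without oxygen, where the organism allows it, or in catalase and peroxidase mutants. Unchanged killing there, alongside an additive that suppresses the agent's signal but doesn't rescue, is good evidence that ROS are not the main cause of death.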